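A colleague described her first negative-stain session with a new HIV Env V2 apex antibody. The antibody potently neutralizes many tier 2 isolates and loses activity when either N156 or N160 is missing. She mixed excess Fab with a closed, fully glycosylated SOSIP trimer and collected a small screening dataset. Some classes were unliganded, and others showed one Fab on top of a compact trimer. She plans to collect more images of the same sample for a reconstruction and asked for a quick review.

Her plan is sound. A different antigen is worth considering when a V2 Fab leaves closed trimers bare, appears only on protomers and neutralizes better without N156. Such a Fab may need an occluded-open trimer, which removing that glycan can favor. Her antibody needs N156 and already binds compact trimers, as expected of a canonical apex broadly neutralizing antibody. Removing the glycan would probably cost her binding. She should keep the sample, collect more images, separate bound from unbound particles by classification and reconstruct the bound set.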